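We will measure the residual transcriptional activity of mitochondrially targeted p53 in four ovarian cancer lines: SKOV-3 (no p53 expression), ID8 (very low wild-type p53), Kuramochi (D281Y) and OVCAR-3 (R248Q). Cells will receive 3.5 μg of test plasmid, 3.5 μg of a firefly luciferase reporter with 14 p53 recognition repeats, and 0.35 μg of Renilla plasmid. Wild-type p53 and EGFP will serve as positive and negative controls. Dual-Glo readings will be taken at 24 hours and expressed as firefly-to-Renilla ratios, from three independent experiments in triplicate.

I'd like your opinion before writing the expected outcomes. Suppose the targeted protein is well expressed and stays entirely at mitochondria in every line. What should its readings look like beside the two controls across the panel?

The reporter needs p53 in the nucleus, so a protein held entirely at mitochondria cannot drive it directly. Each 3.5 μg of plasmid is roughly a picomole, enough for good co-delivery, and 24 hours comfortably exceeds the several hours needed to make p53 and then luciferase.

Could endogenous p53 supply a signal? SKOV-3 has none, and D281Y and R248Q are defective at these response elements. That leaves ID8, where transfection stress could stabilise a little wild-type protein. It would have to rival plasmid-driven expression, which I roughly estimate at tenfold higher or more, to erase the contrast. The EGFP wells also share that background, so I expect at most a slightly raised baseline.

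The mutants could instead weaken my positive control by forming mixed tetramers. With equal amounts and random mixing of dimers, only about a quarter of tetramers would be wholly wild type. Overexpression should still leave measurable activation, though the window may narrow.

I also consider apoptosis outrunning reporter production. Losing half the expressing cells lowers both luciferases and largely cancels in the ratio. Their different lifetimes may shift it modestly, but serious distortion would require Renilla to approach background, which the raw readings would show.

I would write that targeted p53 should give ratios close to EGFP and well below wild-type p53 in all four lines. Wild-type induction should be clear in SKOV-3 and ID8 and may be smaller in Kuramochi and OVCAR-3. Compared within each line, this would mean no detectable residual transcriptional activity.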